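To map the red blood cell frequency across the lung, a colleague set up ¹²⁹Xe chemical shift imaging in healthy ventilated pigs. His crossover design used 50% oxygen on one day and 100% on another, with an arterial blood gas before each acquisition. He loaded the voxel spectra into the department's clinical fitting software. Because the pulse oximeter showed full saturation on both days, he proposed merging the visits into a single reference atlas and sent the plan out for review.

Each voxel's spectrum arises from xenon in the airspaces, in the membrane tissues and inside red cells, so spatial encoding inherits the same oxygen dependence as whole-lung spectroscopy. In pigs, the red cell frequency declines with oxygenation, the reverse of human blood, and the decline seems to continue beyond full saturation. Going from 40% to 100% oxygen lowers it by roughly 2 ppm while the membrane stays near 197 ppm. Matching oximeter readings therefore do not justify merging these visits.

He should first refit with starting values from his own averaged spectra, since clinical bounds around 218 ppm can exclude a pig peak near 208 ppm. He should then pair matching lobes across days and regress their shifts on measured arterial oxygen pressure. A shrinking distance between the red cell and membrane peaks supports a real response, while equal movement suggests a reference effect.

The atlas should state the pressure it represents. The expected change rests on little evidence, so he should check it with intermediate oxygen levels. Reading the maps as local oxygen pressure remains unvalidated.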